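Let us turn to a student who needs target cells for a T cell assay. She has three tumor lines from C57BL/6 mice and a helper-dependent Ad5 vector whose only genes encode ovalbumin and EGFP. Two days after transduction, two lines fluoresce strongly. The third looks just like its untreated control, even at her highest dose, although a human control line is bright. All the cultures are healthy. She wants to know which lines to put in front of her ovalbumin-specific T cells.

She should use the two that fluoresce. Before agreeing with her microscope, though, ask what the vector contains. With an E1A-intact oncolytic adenovirus, a mouse tumor cell can express E1A and get little further. It may stay dark and still become more visible to the immune system, so in that setting we let E1A decide whether to keep it.

Her vector carries no viral genes. It has no early program at which to stall and no E1A to detect. She needs delivery of an antigen, and the reporter is a sensible guide to that. So she follows the ordinary procedure.

First, she plates equal numbers of the two promising lines and applies a threefold dilution series of vector, keeping untreated wells and the human control.

Second, at 48 hours, she runs flow cytometry with a viability dye. She sets the EGFP threshold on each line's untreated cells and records the positive fraction among live single cells.

Third, she picks the lowest dose that transduces most cells without harming them, and confirms it on separate days.

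Fourth, she checks presentation with an antibody recognizing the ovalbumin peptide bound to H-2Kb. This matters because a tumor line can make plenty of antigen and still present it poorly.

Fifth, she adds T cells at several effector-to-target ratios. Cells given an EGFP-only vector serve as negative targets, and peptide-pulsed cells serve as positive targets. She calculates percent specific killing as 100 × (1 − live targets with T cells / live targets without T cells).

And what does she write about the third line? She records that it gave no detectable transgene expression under these conditions. She has not established whether uptake or promoter activity is responsible, and she does not need to know that to choose her targets.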